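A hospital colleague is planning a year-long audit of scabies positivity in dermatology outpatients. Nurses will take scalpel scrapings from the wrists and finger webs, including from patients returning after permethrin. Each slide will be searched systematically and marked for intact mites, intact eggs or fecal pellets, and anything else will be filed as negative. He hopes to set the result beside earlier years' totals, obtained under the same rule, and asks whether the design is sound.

The weak point is the definition of a positive. About a third of human blade scrapings that show scabies material contain pieces of mite or eggshell with no intact mite or egg. His rule files these as negative unless pellets are present, so he stands to lose up to about a third of his positives. A more systematic search cannot recover something the form excludes.

Before the audit, he should decide that defined fragments count as positive and prepare five separate entries. A mite shows its mouthparts and most of its body in one field. An egg has a complete shell. A mite fragment is a piece with mouthparts, a leg or a body piece, and may be just a long bristle or a few spines. An eggshell fragment is a pair of joined halves, a single half, a sliver or an irregular scrap. Pellets qualify only in piles.

Slivers and scraps resemble artefacts and should go to a second reader. Most fragment positives depend on mite parts or larger shell pieces, so disputes over scraps do not justify discarding all fragments.

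The scheme is usable, but its advantage over everyday reading remains an open question for his laboratory, where staff may already be counting obvious pieces. He should collect consecutive slides until about 30 to 50 are routinely positive. A second reader, blind to the results, should apply the definitions and list every feature on every slide, negatives included. He then counts routine negatives with fragments that two readers agree on.

Patients returning after permethrin belong in a separate table, because fragments alone do not establish live infestation. Earlier totals that excluded pieces should appear as lower bounds on slides with mite material, without any multiplier.

I recommend approval with that check first. If it turns up agreed fragments in negatives, he should use all five entries and report positivity with and without fragments. If it turns up none, he should proceed with his present form.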